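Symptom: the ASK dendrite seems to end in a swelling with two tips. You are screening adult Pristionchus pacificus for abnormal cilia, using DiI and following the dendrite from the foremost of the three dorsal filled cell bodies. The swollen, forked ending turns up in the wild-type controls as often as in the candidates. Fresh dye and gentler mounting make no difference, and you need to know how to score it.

Rename the row starting from ADL, the cell whose axon misses the amphid commissure and joins the nerve ring laterally, splitting dorsally and ventrally. It should be the hindmost of the three. Counting forward gives ASK and then the putative ADF, which normally carries two cilia on a bulbous base. Score that shape as normal, and trace the middle cell if you want ASK. The familiar sequence ASK, ADL, ASI belongs to C. elegans. Here ADF appears to fill while ASI does not, which preserves the look of the row but changes the name at every position.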